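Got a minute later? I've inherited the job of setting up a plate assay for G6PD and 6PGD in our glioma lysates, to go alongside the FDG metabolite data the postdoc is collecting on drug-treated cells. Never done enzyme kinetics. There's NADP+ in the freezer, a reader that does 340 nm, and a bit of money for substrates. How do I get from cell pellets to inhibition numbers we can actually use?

Buy glucose-6-phosphate, 6-phosphogluconate and some unlabelled FDG-6-phosphate, and follow NADPH formation at 340 nm. Lyse pellets in cold buffer with 0.1% Triton, spin, and measure protein.

In UV-transparent plates, use 200 µL of 50 mM Tris pH 8, 5 mM MgCl2, 0.4 mM NADP+ and 5 to 20 µg protein. Run triplicates with no substrate, 6-phosphogluconate, and both natural substrates (1 mM each), reading for 15 minutes at 37°C.

Take blank-corrected linear slopes. The 6-phosphogluconate wells give 6PGD, and the extra rate with both gives G6PD. Check that doubling lysate doubles the rate, then calculate inhibition against vehicle, per milligram of protein.

Reversible drugs wash out of pellets, so also titrate them directly into lysate. Inhibition can differ between substrates, and G6PD inhibitors can even raise oxidised FDG products in cells. That may not hold in glioma, so before linking your numbers to the postdoc's, check drug against vehicle with 30 mM FDG-6-phosphate and 0.6 mM NADP+ (expect slow or undetectable baseline rates). Assigning those products to an enzyme takes separate G6PD and H6PD knockdowns in cells.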